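A laser draws a stripe of DNA damage across a nucleus, yet a weakly expressed fluorescent splicing factor scarcely collects there. Inhibit splicing and the stripe lights up. Most of the molecules were probably engaged in their ordinary work.

Likewise, the DNA-sensing enzyme Cas12a responds sluggishly when unrelated DNA is plentiful, probably because it dwells on imperfect matches. In each case, an unwatched activity seems to drain the pool on which the watched one depends.

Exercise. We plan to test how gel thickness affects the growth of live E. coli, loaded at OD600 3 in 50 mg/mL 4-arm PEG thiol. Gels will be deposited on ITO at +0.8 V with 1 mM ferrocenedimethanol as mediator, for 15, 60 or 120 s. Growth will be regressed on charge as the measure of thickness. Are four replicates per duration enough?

Solution. The analysis credits a whole supply to one use, although any competing use would leave less for it. Oxidized mediator is the pool, and crosslinking is the watched activity. The bacteria, like splicing or stray DNA, probably divert it. Since mediator that they reduce can be oxidized again, charge keeps rising anyway. All three groups would have almost no gel, and we might conclude that thickness has no effect without ever having varied it.

No number of replicates repairs that. Below about 2 mM mediator, these longer runs add charge with little thickness, even at modest cell densities. We need our competitor alive and active, so we must raise the supply. Use 5 mM, where the three durations should give roughly 30, 60 and 85 µm. Label 0.1% of the PEG, regress growth on confocal thickness, and choose the replicate number from the scatter in a pilot run.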